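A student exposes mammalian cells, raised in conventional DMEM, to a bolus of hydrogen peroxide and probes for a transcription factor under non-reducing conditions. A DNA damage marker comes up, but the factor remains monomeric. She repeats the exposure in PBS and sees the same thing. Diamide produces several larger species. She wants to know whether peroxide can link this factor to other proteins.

Question 1. Has she shown that the factor resists peroxide?

She has not. Both attempts used cells raised in conventional DMEM, typically 25 mM glucose. That supply may support enough NADPH production to erase disulfides as they appear. PBS addresses scavenging by serum or pyruvate but leaves the culture history unchanged.

Question 2. What should she do next?

Above all, she should culture and expose cells at 5.6 mM glucose, piloting adaptation from overnight to several days. High-glucose cultures run alongside, with untreated and diamide controls for each medium. She should sample early, block thiols (100 mM N-ethylmaleimide in PBS, five minutes, 37°C), lyse with 100 mM iodoacetamide, and blot immunoprecipitates with and without reductant.

Question 3. How should she interpret the outcome?

Reducible, peroxide-dependent bands appearing only in low glucose would mean that her original medium hid the response. They would not prove the NADPH explanation. Nor is success assured, since the precedent is narrow, involving tagged p53 in HEK293T cells. Any conclusion should specify the glucose level.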